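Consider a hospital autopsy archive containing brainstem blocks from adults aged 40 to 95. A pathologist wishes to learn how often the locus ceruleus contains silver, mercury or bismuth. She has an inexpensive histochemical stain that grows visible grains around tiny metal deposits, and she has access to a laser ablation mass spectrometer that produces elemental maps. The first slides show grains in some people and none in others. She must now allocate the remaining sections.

Every case should receive both tests. The stain, autometallography, can reveal about ten metal sulfide or selenide molecules in a cell, while ablation requires roughly 0.05–0.8 µg/g. Yet only reactive inorganic deposits stain, whereas any form of the element can be mapped. Chemical form probably matters more here than sensitivity, and neither test is a safe screen for the other. Expect metal, most often silver, in around half or more of the unstained cases.

Begin with adjacent 7 µm sections. Stain one alongside a known positive, and give another only the counterstain so that neuromelanin can be recognized. Record the percentage of neurons with at least ten grains. Somewhat over half of adults usually stain, so an entirely negative batch calls for a look at the controls.

Next, ablate an untreated section with a 50 µm spot, collecting silver-107, mercury-201 and bismuth-209, with phosphorus for cellularity. Find the nucleus on the stained slide and compare the same side. Score the maps independently, using blanks and surrounding tissue to set thresholds. Credible signal follows anatomy and is not confined to cut edges. Verify uncertain silver with silver-109 and processing blanks.

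Once the controls pass, report four groups.

| Stain | Map | Interpretation |
|---|---|---|
| Negative | Positive | The metal is probably in an undevelopable form. |
| Positive | Negative | Deposits probably lie below the ablation limit. |
| Positive | Positive | Mapped metals are candidates for the grains. |
| Negative | Negative | Metal is undetected. |

Before assigning grains to silver, strip silver from an adjacent section with potassium cyanide, observing local cyanide precautions, and repeat the stain. Disappearance supports silver, and persistence indicates mercury or bismuth.

The expected rates have a narrow evidence base and should not be extended to other regions or differently exposed populations. Obtain a local figure by dividing ablation-only cases by all stain-negative cases, with a binomial interval. Establishing chemical form requires speciation analysis.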